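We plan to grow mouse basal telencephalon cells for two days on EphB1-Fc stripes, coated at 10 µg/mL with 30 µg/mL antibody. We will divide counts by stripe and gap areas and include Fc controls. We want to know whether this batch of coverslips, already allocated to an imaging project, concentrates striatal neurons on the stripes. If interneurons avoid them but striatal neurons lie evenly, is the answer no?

Unequal stripe widths would be most people's worry, but you are correcting for area. The subtler issue is applying one cell type's dose to another, which can make a higher threshold look like no capacity at all. Purkinje cells can stay dark with a labelling vector diluted for hippocampus, probably for that reason. Likewise, striatal neurons spread evenly at your dose but accumulate at 50 µg/mL.

That may well be happening in your dishes, but it misleads only if you make a claim about what the neurons can do. You are asking what these particular coverslips do, and a response to some richer coating can't change that.

So yes, the answer would be no. Run the batch as it is, and if striatal preference stays near 0.5, like the controls, record that these coverslips don't concentrate striatal neurons.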